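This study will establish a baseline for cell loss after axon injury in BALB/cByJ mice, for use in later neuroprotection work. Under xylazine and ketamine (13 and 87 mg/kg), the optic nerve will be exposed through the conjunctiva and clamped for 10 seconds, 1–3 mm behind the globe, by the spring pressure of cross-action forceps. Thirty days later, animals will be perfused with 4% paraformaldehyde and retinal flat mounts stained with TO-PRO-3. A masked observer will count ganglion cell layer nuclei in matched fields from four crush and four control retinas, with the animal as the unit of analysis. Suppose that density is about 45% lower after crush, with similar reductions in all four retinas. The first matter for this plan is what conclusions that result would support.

Your attribution to axon injury depends on the clamp sparing the retinal blood supply. In mice, the artery enters the nerve very close to the globe, so a crush 1–3 mm back should usually miss it. Ten seconds of occlusion would be harmless, and ischaemia could explain your result only through lasting vascular damage of similar severity in all four eyes. That is unlikely, and a glance at the fundus after surgery would confirm perfusion.

The other consideration is what you are counting. TO-PRO-3 labels all nuclei, and ganglion cells make up only roughly 40–50% of the neurons in this layer. Most of the rest are displaced amacrine cells, which largely survive a crush. This leaves your measure of total loss intact, and 45% is about what severe axon injury alone should produce by 30 days.

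You could conclude that this crush reproducibly removes about 45% of ganglion cell layer cells in BALB/cByJ mice by day 30, giving you a usable baseline. It most likely represents loss of the great majority of ganglion cells, so report it as loss from the layer. A percentage for ganglion cell survival itself would need a marker such as RBPMS.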